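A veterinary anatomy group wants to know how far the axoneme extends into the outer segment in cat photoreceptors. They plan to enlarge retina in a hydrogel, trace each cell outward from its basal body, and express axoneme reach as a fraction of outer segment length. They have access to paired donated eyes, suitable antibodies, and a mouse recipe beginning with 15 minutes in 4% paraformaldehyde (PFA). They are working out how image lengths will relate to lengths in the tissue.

A length in an expanded image equals the original length multiplied by local expansion, plus any change caused by damage. Taking a ratio cancels a shared expansion factor, but it cannot cancel damage to just one structure.

Here the numerator comes from microtubules and the denominator from stacked membranes. In dogs, brief fixation spares the cilium while outer segments fragment and balloon, probably through insufficient stabilization. Good tubulin images therefore say little about the denominator.

It follows that fixation should be extended to protect the membranes, provided the tissue still expands. Dog retina tolerates more than a day, retaining roughly fourfold expansion and its ciliary protein arrangement. The evidence is slim, the minimum time is unknown, and cats may differ, so the reasoning leads to a paired procedure.

1. Make eyecups by removing cornea, lens and vitreous. **Hold one in 4% PFA for 3 hours and then in 2% PFA for 24 hours.** Give the other the mouse fixation.
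2. Punch 5 mm discs from corresponding regions and detach the retina from the pigment epithelium.
3. Anchor proteins with 2% acrylamide and 1.4% formaldehyde at 37°C overnight.
4. Let monomer penetrate for 90 minutes without initiators, then set the gel with initiators for 45 minutes on ice and 60 minutes at 37°C.
5. Denature for all 90 minutes in SDS buffer at 95°C, since shorter treatment is unvalidated after long fixation. Expand and label.
6. Assess the damage term by viewing rhodopsin and cone arrestin beside unexpanded sections.
7. Assess the scale term independently. Gel expansion is final diameter divided by initial diameter, about 4.2 for dog samples. Local expansion is the connecting cilium's acetylated tubulin width divided by 201 nm, about 3.8, assuming that this mouse reference is conserved.
8. Verify adequate brightness, with centrin internal to the axoneme and CEP290 external.

Calculate axoneme reach using the schedule that keeps outer segments intact and passes the remaining checks.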